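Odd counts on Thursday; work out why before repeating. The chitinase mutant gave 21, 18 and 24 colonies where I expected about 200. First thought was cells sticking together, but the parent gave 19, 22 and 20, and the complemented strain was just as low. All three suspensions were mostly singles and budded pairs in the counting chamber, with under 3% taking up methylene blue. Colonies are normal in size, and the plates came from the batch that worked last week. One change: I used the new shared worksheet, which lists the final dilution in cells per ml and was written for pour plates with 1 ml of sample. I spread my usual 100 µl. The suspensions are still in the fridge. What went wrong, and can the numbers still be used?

You almost certainly plated a tenth of the volume the worksheet assumes. At 200 cells per ml, 100 µl gives 20 colonies, just as you found. Confirm by checking that its final dilution reads 200 cells per ml.

The numbers are usable if you calculate with 0.1 ml. The mutant gives 210 CFU per ml and the parent about 203, both on target. With only about 60 colonies per strain, though, counting error is roughly 13% each, so you could miss a modest difference.

If you need better precision, spread 100 µl at 2,000 cells per ml, the previous tube in a tenfold series. The refrigerated suspensions will do for a quick check, but use fresh ones for a viability comparison. Add a plated volume field to the worksheet too.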